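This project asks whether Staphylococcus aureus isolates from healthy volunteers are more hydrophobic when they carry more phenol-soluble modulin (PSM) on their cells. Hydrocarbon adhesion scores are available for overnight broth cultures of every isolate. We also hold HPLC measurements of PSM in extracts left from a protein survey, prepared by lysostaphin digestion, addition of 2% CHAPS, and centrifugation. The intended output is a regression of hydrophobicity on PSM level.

The archived extracts were digested before they were cleared, which makes them unsuitable as the predictor. Such lysates contain more protein but less PSM than CHAPS washes of whole cells, possibly because the peptides bind released material and sediment with it. If that loss varies among isolates, it could reorder them and distort the slope.

We will regrow the isolates and measure both variables on the same cultures. Intact cells from 5 ml will receive 300 µl of 6 M guanidine hydrochloride, 10 minutes of vortexing, and a 5-minute spin at about 20,000g. After cleanup, HPLC peaks will be calibrated with N-formylated standards and divided by the culture equivalent injected. SDS-PAGE against a matched lysate will screen for breakage. Hydrophobicity will then be regressed on extractable surface PSM per unit of cell density.

Little is known about how the loss varies between strains, so we will compare washed and digested halves of selected pellets. Archived values will not serve as totals, fill missing observations, or supply intracellular estimates by subtraction.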